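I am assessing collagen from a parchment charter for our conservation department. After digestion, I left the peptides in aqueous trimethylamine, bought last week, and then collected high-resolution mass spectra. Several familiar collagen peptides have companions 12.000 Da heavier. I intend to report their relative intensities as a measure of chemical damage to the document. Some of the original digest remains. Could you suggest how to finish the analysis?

A quick report could blame the parchment for changes made in your tube. Trimethylamine, however fresh, can carry formaldehyde, which reacts with peptide N-termini to add 12.000 Da.

Divide the remaining digest into three. Keep one portion free of trimethylamine and treat another as before. For the third, first combine the base with n-propylamine at 7–9 mol% of the trimethylamine, allowing 20 minutes at room temperature to trap the aldehyde. Companions confined to the untreated-base portion are preparation artifacts. Only those also present without trimethylamine remain candidates for damage.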